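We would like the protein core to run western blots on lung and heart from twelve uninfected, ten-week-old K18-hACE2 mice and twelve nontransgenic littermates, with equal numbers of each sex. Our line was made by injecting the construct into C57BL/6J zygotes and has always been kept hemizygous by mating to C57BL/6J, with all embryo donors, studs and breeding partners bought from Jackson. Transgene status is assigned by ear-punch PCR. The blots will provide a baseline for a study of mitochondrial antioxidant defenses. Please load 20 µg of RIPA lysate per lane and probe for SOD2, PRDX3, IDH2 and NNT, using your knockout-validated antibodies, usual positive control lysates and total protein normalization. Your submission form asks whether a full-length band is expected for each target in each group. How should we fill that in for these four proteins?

SOD2, PRDX3, IDH2 and NNT are all normally present in mouse heart and lung, so it is tempting to answer yes throughout. That would treat the nontransgenic littermates as having intact copies of all four genes, and your breeding history says otherwise. Jackson's C57BL/6J mice are homozygous for a deletion of exons 7 to 11 of Nnt, which prevents them from making the full-length protein.

I next ask whether a working allele could have entered your colony. That can happen when a line is founded in hybrid embryos or crossed to C57BL/6N. But your zygotes were C57BL/6J, and every donor, stud and breeding partner came from Jackson, so I see no plausible route. The hACE2 construct supplies no Nnt, and the ear-punch PCR simply separates two groups that share the deletion.

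The other three genes have no comparable defect in this strain. The transgene could in principle have landed in one of them, but that is unlikely, and a hemizygous animal would retain an intact copy. None needs infection to be expressed, and neither sex should lack them at ten weeks. RIPA extracts these matrix proteins well, so I expect 20 µg to be enough, with stronger bands in heart because it is richer in mitochondria.

A blank NNT lane could be mistaken for poor transfer of a large membrane protein, but a band near 110 kDa in the core's positive control would settle that. With a knockout-validated antibody, I would read the blank as a true absence. It also means that your baseline describes mice already lacking one major source of mitochondrial NADPH.

I would enter yes for SOD2, PRDX3 and IDH2, and no for NNT, in both tissues and both sexes of both groups, and I am very confident of those expectations. Beside NNT, write "C57BL/6J background, expected homozygous Nnt deletion; positive control must come from a source with intact Nnt."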